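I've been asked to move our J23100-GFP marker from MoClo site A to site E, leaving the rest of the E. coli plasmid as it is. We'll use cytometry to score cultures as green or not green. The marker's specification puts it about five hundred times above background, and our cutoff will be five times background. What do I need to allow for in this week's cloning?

My first thought is the scar. The four bases just ahead of a promoter can change its output more than tenfold, and E is the weakest of the four usual sites for J23100. If this promoter had to supply a set amount of repressor, or if we were comparing brightness, I would screen random 36-base spacers against a target before building anything.

But all we need is a yes or a no, so the question is how much signal I can afford to lose. Allowing for a twentyfold drop, 500 divided by 20 leaves about 25 times background. That is still five times our cutoff. A dimmer positive culture gets exactly the same score.

Does anything else change that would undermine that allowance? The backbone, upstream DNA and reporter all stay put, and both sites belong to the familiar A, E, F and G set. Screening two plates of clones would buy precision we have no use for.

I'll do the ordinary assembly at E without a spacer, run the finished clone beside nonfluorescent cells, and start scoring.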